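Dear student,

Plant microscopists reasonably assume that a fixed protein stays where it is. But the actin-organising complex ARP2/3 can wash out of aldehyde-fixed leaf cells during detergent treatment, probably because it is incompletely anchored, and then looks scarce.

Protein chemists meet something similar when they sort complexes from fixed cells by size. Certain mitochondrial assemblies appear as lone subunits, probably because detergent separates what was too sparsely crosslinked. Both procedures under-report whatever was poorly secured when they began.

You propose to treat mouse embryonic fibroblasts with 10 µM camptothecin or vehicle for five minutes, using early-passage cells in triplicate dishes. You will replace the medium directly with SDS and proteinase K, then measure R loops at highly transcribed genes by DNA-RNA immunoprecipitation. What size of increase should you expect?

Your hybrids also meet detergent unsecured, and any that give way will go uncounted. Their weak point, corresponding to the missing crosslinks, is cut DNA held by trapped topoisomerase I. SDS makes those nicks permanent, which probably lets nearby hybrids unwind. In human cancer lines, this harvest shrinks or erases real gains. I suspect your fibroblasts will likewise look less responsive than they are.

You need no extra crosslinker, because living cells reseal these cuts once the drug leaves. Rinse a second set of dishes with PBS and allow 15 minutes in drug-free medium at 37°C before lysis. If I am right, their gains should be larger. Measure trapped complexes in parallel, and adopt the shortest recovery that brings them near baseline.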